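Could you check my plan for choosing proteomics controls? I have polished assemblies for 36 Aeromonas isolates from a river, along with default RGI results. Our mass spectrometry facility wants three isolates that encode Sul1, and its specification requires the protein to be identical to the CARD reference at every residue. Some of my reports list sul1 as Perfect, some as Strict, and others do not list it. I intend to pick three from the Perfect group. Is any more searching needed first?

Your existing results are enough to make that selection.

Further searching matters when you need to know who carries any version of a gene. RGI can assign a nearly identical variant to its Loose category, which it hides by default, so a carriage survey should recover those hits, assess identity and coverage, and compare them with ResFinder. Your facility, though, requires an exact protein match. That is what Perfect means, and those hits are always displayed. A variant pushed below the bitscore cutoff by substitutions would fail your specification anyway.

1. Keep the rows in which `Best_Hit_ARO` is sul1 and `Cut_Off` is Perfect.
2. Choose three of those isolates with pure, well-documented stocks.
3. Send the facility their predicted protein sequences and your RGI and CARD versions.
4. Ask the facility to confirm that it can detect the protein, since an assembly does not show expression.

Label the remaining isolates "not selected", which accurately describes the decision you made, and go ahead with preparing the controls.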